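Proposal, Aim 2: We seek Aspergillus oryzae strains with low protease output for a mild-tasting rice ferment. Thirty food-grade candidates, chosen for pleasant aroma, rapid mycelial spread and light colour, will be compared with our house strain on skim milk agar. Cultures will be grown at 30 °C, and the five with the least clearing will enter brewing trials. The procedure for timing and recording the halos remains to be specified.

Reviewer's comment: This aim rewards the absence of a visible effect around something that is spreading. Yet an effect also vanishes from view when its maker grows over it, so concealment would score as well as low production.

These candidates can lay mycelium over the milk as quickly as they clear it. Read directly from the incubator, the plates could send five fast, strongly proteolytic strains to the brewery. A very early reading could make nearly all thirty look suitable, as hardly any enzyme would have collected.

I recommend specifying two phases. Grow replicate spots of about 1,000 conidia for three days at 30 °C on nitrate-free plates of equal depth. Mark their outlines, then keep them from drying at 4 °C for seven days. Chilling holds the colony in place while continuing proteolysis brings the halo into view. A pilot should confirm that the outlines hold, a known producer clears and sterile agar stays opaque. Select on halo width at day ten, and assay those strains' supernatants at the ferment's pH and temperature before brewing.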